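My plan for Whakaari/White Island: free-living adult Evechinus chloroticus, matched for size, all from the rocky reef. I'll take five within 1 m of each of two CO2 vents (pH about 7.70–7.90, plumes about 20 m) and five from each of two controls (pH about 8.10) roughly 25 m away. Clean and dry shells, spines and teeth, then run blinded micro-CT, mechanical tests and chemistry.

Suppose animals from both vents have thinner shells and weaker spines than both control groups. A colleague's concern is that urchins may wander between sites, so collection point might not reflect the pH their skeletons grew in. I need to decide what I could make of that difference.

Let's put two rates side by side. If we assume an urchin moves roughly half a metre daily in random directions, its net displacement is about 10 m in a year and 20 m in four. Its shell takes years to build, so with controls 25 m away, mixed exposure is plausible, although attachment to crevices would reduce it.

Now we ask what mixing does. It makes the groups' histories more alike, shrinking any difference. To create our result, already weak urchins would have to gather selectively at both vents, which is unlikely among size-matched adults on the same reef habitat.

We should also allow that vents can alter food, temperature or metals. Those could contribute if they differ substantially from the controls, so site measurements and your skeletal chemistry will help apportion the cause.

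We can therefore read thinner shells and weaker spines as a real vent-associated difference, consistent with an effect of low pH. The pattern itself suggests that animals stay long enough for location to matter. Wandering would most likely make it an underestimate of the effect of continuous residence, so we should report it without assigning an exact lifetime pH.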